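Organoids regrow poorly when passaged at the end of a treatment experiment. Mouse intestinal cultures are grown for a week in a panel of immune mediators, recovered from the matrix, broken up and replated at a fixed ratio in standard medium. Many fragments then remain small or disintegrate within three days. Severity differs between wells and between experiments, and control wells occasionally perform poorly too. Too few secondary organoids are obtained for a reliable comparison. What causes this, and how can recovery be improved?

The likeliest cause is that week-old organoids are being broken up too harshly and replated at uneven density. By day seven, many are full of dead cells and fragile, and a fixed ratio carries every difference in growth into the next plate. Occasional control failures point to handling or overgrowth, although mediators such as IFNγ and TNF can also reduce regenerative capacity. Five days of IFNγ can deplete the stem cells needed for regrowth.

Seed the treatment plates more lightly, feed every two days, and harvest on day four or five if the biology allows. If the panel includes IFNγ, try about four days of exposure followed by standard medium alongside the full week, as the safe duration is uncertain. Recover a few wells at a time in cold medium with BSA-coated tips and wash twice before breaking them up, since even a little IFNγ can harm fresh fragments. Pipette only until you see crypt-sized pieces. Replate about 150 to 200 counted fragments per 25 µL dome, with 10 µM Y-27632 for the first two days.

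To find the main cause quickly, passage untreated cultures on days five and seven, comparing your usual method with the gentler one, and photograph them just after plating. Mostly single cells and debris indicate excessive shearing, while intact fragments failing only from older cultures indicate overgrowth. If all fail, try fresh R-spondin and matrix.

Should yields stay low, pool replicate wells and add Wnt3a or 3 µM CHIR99021 for two days in every arm, accepting that this can mask stem cell defects. Report both fragments recovered per well and organoids formed per fragment, since a consistent loss after one mediator may be your result.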